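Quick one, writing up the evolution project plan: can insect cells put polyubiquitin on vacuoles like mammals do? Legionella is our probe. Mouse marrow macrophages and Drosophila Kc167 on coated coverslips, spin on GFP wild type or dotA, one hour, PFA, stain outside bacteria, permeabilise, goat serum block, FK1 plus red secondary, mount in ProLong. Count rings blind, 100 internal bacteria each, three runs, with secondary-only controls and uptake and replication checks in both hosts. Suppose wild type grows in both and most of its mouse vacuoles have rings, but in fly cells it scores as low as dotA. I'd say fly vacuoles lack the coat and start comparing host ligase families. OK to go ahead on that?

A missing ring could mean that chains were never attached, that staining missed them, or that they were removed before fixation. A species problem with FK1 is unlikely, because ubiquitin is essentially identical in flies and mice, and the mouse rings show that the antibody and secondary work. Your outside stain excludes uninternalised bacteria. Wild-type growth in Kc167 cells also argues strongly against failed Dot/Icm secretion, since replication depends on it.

Before turning to attachment or removal, though, I would ask what else FK1 stains. Cytosol contains many polyubiquitinated proteins, and their level need not match between a macrophage and an insect cell line. A fully coated vacuole in bright cytosol could show no ring and score like dotA. Your secondary-only wells would still be dark, and blind counting would repeat the same error in every run. Labs differ on whether this masking occurs, and it is unconfirmed in Kc167, but none of your controls excludes it.

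I would hold off on the ligases and compare cytosolic FK1 intensity in the two hosts, using the same unsaturated settings. If fly cytosol is bright enough to swallow a mouse-strength rim, gently break wild-type- and dotA-infected cells of both hosts, spin the postnuclear supernatants onto coverslips, and stain the freed vacuoles. Wild-type-specific fly rings would show that the coat was hidden. If fly vacuoles remain bare while mouse ones keep their rings, a biological difference is worth investigating.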